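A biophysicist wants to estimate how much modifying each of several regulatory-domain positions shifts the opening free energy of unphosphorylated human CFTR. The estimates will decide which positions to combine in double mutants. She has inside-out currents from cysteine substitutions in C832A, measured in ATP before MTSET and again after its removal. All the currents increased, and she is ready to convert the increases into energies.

Divide each mutant's fold increase by that of identically treated C832A before taking any logarithm. The reason follows from what generates the current.

Current equals channel number times unitary current times open probability. When openings are rare, open probability approximates the apparent opening equilibrium constant. If channel number and unitary current stay fixed, a fold increase F therefore corresponds to an energy shift of −RT ln F.

That shift includes the background. MTSET can multiply C832A current by about two to three in either phosphorylation state, and rinsing does not undo the pre-PKA gain. Assuming that background and site contributions add gives:

ΔΔG(site) ≈ −RT ln[F(mutant)/F(parent)].

An uncorrected tripling would assign about −1.1 RT to a position that might never have been labeled. A responsive position, rising on the order of ten- to twentyfold, keeps a substantial shift after correction. These energies are only apparent, because ATP-driven gating is not at equilibrium.

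1. Record parent and mutants in 1 mM ATP for three minutes or longer.
2. Apply MTSET until current levels off, beginning at 50 µM and testing whether more has any effect.
3. Rinse with ATP present, then obtain a plateau in 75 nM PKA.
4. After leak subtraction, compute F = I(modified)/I(initial ATP) and A = I(modified)/I(final PKA). Keep both, as A avoids the noisy baseline and roughly cancels general potentiation.
5. Convert only those F values significantly above the parent's.
6. Before pairing positions, confirm in separate patches that the excess disappears when MTSET follows PKA. Examine alanine replacements for the native side chain's role and lysine replacements as adduct mimics.

Do not extend this calculation to MTSES. At 50 µM it inhibits the parent severely and irreversibly, making the denominator untrustworthy. Experience across laboratories is mixed, so establish both background responses on your own rig.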